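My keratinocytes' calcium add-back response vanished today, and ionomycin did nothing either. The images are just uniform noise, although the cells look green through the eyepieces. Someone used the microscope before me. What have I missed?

Most likely the light path is still set to the eyepieces, or the previous user sent it to another port. Green cells by eye mean that the illumination, filter cube and indicator are broadly working, while uniform noise means that the detector is receiving almost no light. Switch the port selector to your camera, checking both the physical lever and any software setting.

To test it, start live view with autoscaling on and turn on the transmitted light at low power. If you still see only noise, the problem lies between the port selector and the computer. Look for a half-engaged slider, a closed shutter or a blocked emission filter wheel position, and check that the correct camera is selected.

If brightfield appears but fluorescence doesn't, the acquisition settings have probably changed. Watch whether excitation light actually reaches the dish during capture, since the software may select a different channel or fail to open the shutter. You want roughly 470–490 nm excitation and 510–550 nm emission, with 100–200 ms exposure as a starting point. The easiest fix is to reload the settings from your last good experiment, or compare against that file's metadata. On a confocal, also check the laser, detector gain and pinhole.

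If all that looks right, restart the camera and software, then ask the previous user or facility manager whether anything was moved or unplugged.

Once you can see cell outlines on screen, try 2–5 µM ionomycin in calcium-containing buffer on a spare, untreated dish before running real samples. Today's recordings tell you nothing about the biology, and dishes that received ionomycin can't be reused. Keep any untouched ones in culture medium while you sort this out, and make a live snapshot part of your routine before each addition.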